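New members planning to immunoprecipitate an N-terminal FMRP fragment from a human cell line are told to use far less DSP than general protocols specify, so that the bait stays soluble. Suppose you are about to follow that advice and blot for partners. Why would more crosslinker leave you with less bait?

The cause is unsettled. DSP might tie FMRP, which binds itself, RNA and ribosomes, into large networks, or it might make cells hard to extract in mild detergent. The effect is clear: in a cultured human line, 0.5–1 mM pellets most of the fragment.

1. Crosslink washed cells with 10 µM DSP in PBS for 30 minutes at room temperature, because this largely preserves solubility under either explanation.
2. Add 20 mM Tris, pH 7.5, for 15 minutes to stop the reaction.
3. Lyse, spin and immunoprecipitate from the supernatant, which now holds most of the bait.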